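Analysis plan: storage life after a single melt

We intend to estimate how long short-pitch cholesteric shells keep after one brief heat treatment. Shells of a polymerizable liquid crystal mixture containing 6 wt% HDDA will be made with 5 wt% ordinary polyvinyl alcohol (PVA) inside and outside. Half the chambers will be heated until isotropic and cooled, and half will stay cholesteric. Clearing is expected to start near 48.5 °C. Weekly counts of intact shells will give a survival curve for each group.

Both groups will use 98% hydrolyzed PVA, because a storage curve requires shells that outlast the treatment. In 5 wt% of the usual 87–89% grade, 6OCB-1-ene/RM257/S5011 shells with HDDA survive heating and then burst within seconds of cooling back from isotropic. At 98% or 99+% hydrolysis they remain whole, and we will plan on our mixture behaving alike. Ordinary PVA would make an immediate, stabilizer-dependent loss look like a short storage life.

We will dissolve the polymer (13–23 kg/mol) in hot water at 5 wt% for both aqueous phases, produce shells near 38 °C, and anneal them there for about 12 hours. Treated chambers will go at 5 °C/min to 43 °C, 1 °C/min to 45 °C and 0.3 °C/min to 50 °C, then down at 3 °C/min to 25 °C.

We expect few or no focal conic domains near clearing and an irregular texture once color returns. Neither will be scored as failure. For each chamber, we will report immediate survival separately and calculate storage survival as the weekly intact count divided by the count on entering storage.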